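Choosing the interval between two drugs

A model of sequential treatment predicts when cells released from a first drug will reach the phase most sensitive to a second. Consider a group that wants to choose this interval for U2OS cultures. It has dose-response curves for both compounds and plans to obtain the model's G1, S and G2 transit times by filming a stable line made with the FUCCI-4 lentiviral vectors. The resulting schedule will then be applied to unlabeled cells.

The schedule will transfer only if the reporter cells keep the same time as their parents. Two routine choices threaten this. Stable H1-Maroon1 expression can slow U2OS growth, so selecting for it may inflate the transit times. Collecting the brightest Cdt1 and SLBP cells as G1 also brings in quiescent or senescent cells, which the model would treat as having a very long G1. Either error could put the second dose too late.

Therefore, cut H1-Maroon1 out of the SLBP vector before making virus. Verify the EcoRI sites, digest, religate the gel-purified backbone and sequence the junction. Cdt1, SLBP and Geminin still resolve all three phases. Give each vector its own antibiotic resistance and select for both. When sorting, define G1 by low Geminin with moderate SLBP and modest Cdt1, leaving out the brightest double positives. Low Ki67, high p21 and large nuclei in a parallel culture help locate the population to exclude.

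The histone effect is thinly documented, and no correction factor is established. Before fitting the model, compare reporter and parental doubling times directly.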